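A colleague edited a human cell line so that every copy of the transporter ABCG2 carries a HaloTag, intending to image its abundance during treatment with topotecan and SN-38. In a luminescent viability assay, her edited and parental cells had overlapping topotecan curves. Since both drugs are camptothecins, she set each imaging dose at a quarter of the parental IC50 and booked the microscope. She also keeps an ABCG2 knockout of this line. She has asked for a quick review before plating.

Viability curves like these arise from how well the transporter clears the particular compound tested. A tag can leave that intact for one drug while costing severalfold resistance to its relative, so her SN-38 dose could be toxic. She should run parental, edited and knockout cells together on both drugs. For each, parental IC50 over edited IC50 measures loss, while edited over knockout measures remaining protection. A weakened line can still report expression if it clearly outperforms the knockout on both. Its own curves must then set the doses and the baseline for any later mutants.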